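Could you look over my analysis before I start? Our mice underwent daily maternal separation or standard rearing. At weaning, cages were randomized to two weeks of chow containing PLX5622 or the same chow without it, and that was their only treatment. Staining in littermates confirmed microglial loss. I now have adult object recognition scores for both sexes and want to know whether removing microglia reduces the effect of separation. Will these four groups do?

Yes, they will. Extra controls matter when newborns are injected with liposomes, because the particles, needle and anesthetic may add a second challenge that helps produce the apparent stress deficit. Your controls simply ate ordinary chow, so there is no injection or liposome effect to separate out.

Fit the usual rearing by diet model, accounting for litter and cage. Within each sex, calculate separated minus standard scores on each diet, and report the difference between those effects with its confidence interval. A deficit that shrinks on PLX5622 because separated mice improve supports microglial involvement.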